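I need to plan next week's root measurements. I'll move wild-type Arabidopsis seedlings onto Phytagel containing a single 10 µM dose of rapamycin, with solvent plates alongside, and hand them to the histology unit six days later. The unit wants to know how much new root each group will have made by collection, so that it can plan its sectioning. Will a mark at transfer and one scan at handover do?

I'll use the transfer mark and one final scan. A total would mislead me if I were judging drug sensitivity, because rapamycin stops inhibiting wild-type roots on these plates after a day or two, and later growth dilutes the early effect. But the unit only needs the amount of root made in six days after one dose. Slow days and recovered days both belong in that number, whatever causes the recovery. I'll measure from mark to tip and send over the mean and spread for each group.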